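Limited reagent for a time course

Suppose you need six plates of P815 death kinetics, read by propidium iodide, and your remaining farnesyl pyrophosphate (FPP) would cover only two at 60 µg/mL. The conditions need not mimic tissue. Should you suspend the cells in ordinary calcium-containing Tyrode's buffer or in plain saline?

Try saline, remembering that killing still requires calcium. Tyrode's can need roughly three to six times more FPP than saline with calcium added last, although that figure comes from separate titrations and may owe nothing to addition order.

Wash the cells calcium-free and suspend them in saline with dye and no more than 5 mM KCl. Give a few wells 0–60 µg/mL FPP, wait ten minutes, then add CaCl₂ to 2 mM. Expect responses from about 10 µg/mL. Run the six plates at the lowest dose that gives clear killing.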